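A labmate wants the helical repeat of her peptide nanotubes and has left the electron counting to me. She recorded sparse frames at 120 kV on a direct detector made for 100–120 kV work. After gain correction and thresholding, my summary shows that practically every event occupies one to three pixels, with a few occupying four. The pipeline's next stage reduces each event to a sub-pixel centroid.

The voltage makes me pause. On sensors intended for 300 kV, a 120 kV beam produces many events of five or more pixels, whose dim fringes pull centroids away from the impact. Those are best counted by dividing one count equally across the footprint.

Her camera was made for this energy, though, and its events stop at four pixels. There are no extended footprints to treat, and centroids locate compact events well. I am keeping the default stage and moving on to motion correction and the helical analysis.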